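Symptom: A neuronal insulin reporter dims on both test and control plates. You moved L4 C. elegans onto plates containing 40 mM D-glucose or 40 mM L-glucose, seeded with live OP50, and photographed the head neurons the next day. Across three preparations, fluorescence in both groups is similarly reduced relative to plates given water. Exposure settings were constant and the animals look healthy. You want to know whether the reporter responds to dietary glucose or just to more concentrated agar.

These plates cannot distinguish the two causes, so do not record the result as osmotic. L-glucose controls for metabolism, but it retains glucose's reactivity and can itself lower a neuronal insulin reporter. Subtracting it can hide the entire glucose response. The essential fix is to include equimolar sorbitol, a nonreducing sugar alcohol.

1. Prepare four sets of plates together: water (W), sorbitol (S), L-glucose (L) and D-glucose (D). Spread 400 µL of water or 1 M stock on each 10 mL plate, giving about 40 mM solute.

2. Let the plates dry for a day, then seed them.

3. Expose L4 larvae for 24 hours to limit developmental effects. Image all groups identically and repeat with independent preparations.

4. Divide the change in mean fluorescence as D − W = (S − W) + (L − S) + (D − L), with a confidence interval for each term. If effects add, the terms estimate the osmotic part, the shared nonosmotic part and the part specific to D-glucose.

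5. Test each glucose directly against sorbitol. Finding that sorbitol does not differ significantly from water is not enough.

6. Read the pattern. Similar dimming with all three solutes suggests osmolarity. Dimming with both glucoses but not sorbitol favors glucose acting independently of its metabolism. If only D-glucose acts in the repeat, metabolism or stereospecific recognition is probably needed.

7. Repeat on killed bacteria, keeping all four conditions, because live bacteria can consume both D-glucose and sorbitol.

8. Add a chemically unrelated osmolyte if sorbitol gives an ambiguous answer. The comparison assumes that sorbitol imposes a similar osmotic load.

None of these outcomes establishes a mechanism. Nonenzymatic glycation is one possible explanation for shared dimming, but it needs its own test. Evidence for L-glucose activity is limited, and it leaves some glucose phenotypes untouched, so start each new reporter with all four conditions.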